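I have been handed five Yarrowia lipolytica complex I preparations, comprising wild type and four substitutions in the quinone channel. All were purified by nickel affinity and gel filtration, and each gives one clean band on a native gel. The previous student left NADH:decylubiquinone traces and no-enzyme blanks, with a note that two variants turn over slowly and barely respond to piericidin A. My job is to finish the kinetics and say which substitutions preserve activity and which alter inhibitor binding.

First, I need to repeat the assays with deamino-NADH (dNADH) as the donor. Yarrowia has an alternative NADH dehydrogenase, NDH2, which can survive both columns, reduces decylubiquinone and ignores piericidin. With NADH, it could make a dead variant look both active and resistant. Complex I oxidizes dNADH, whereas NDH2 essentially does not.

The blanks and native gels cannot reassure me, since both can miss NDH2. Carryover varies between preparations, so a fixed correction is out. Subtracting the piericidin-insensitive rate is also unsafe, because a channel variant might really be resistant.

My bench plan is as follows.

1. I will inspect all five samples by SDS-PAGE for an extra band near 60 kDa and identify any candidate by mass spectrometry.
2. I will prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C.
3. I will add 0.5 µg/mL enzyme and 200 µM decylubiquinone, with and without 1 µM piericidin A.
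4. I will start with 200 µM dNADH, keeping parallel NADH wells for diagnosis.
5. I will fit the linear fall in A340 minus A380. Activity in µmol/min/mg is |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path in cm × enzyme in mg/mL).

Insensitive activity seen only with NADH will point to NDH2. A dNADH rate that is unaffected by piericidin and matches inhibited wild type is background. That could be around 0.5 µmol/min/mg, but I must measure mine. Only an inhibited dNADH rate clearly above it would suggest resistance, which I would confirm by titration.

I will report content separately, using 100 µM dNADH and 500 µM APAD⁺ with piericidin, at A400 minus A450 (3.16 mM⁻¹ cm⁻¹). Dividing a background rate by low content would manufacture residual activity. Finally, I cannot call a residue catalytic without spectroscopy or a structure, since an assembled variant may lack a functional N2 cluster.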